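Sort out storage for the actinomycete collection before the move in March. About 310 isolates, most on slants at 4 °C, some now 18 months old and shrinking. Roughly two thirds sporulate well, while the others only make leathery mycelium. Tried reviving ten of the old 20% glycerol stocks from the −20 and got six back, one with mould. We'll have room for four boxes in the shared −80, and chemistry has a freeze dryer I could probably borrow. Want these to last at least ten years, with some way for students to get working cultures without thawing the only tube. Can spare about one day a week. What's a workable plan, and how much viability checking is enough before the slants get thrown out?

I'd keep one master of everything at −80, with freeze dried backups stored elsewhere. Four 100 place boxes hold 310 masters plus 90 working tubes for the most used strains. Check the format, because 81 place boxes leave only 14 spare slots.

Subculture the shrinking slants now, then process about 30 isolates weekly, allowing roughly 14 weeks with repeats. Streak for purity on ISP2 or oatmeal agar. Freeze dense spore suspensions in 20% glycerol in screw cap cryovials. For nonsporulators, grow young mycelium in shaken tryptic soy broth with glass beads and freeze it in 20% final glycerol.

Have one person scrape masters on dry ice, without thawing, to make students' slants or −20 working stocks, renewed every six months or so.

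Freeze dry two ampoules per sporulator in 10% skim milk, seal under vacuum and store at 4 °C. This can wait until after the move. Mycelium dries less reliably, so put duplicates of those strains in another lab's −80.

Given your six in ten recovery, check every master, since sampling won't identify which ones failed. After at least a week frozen, streak a scrape and check growth, purity and appearance for up to three weeks. Discard each slant only once its master passes and a backup exists. Test about 10% of each dried batch, then revive 20 varied isolates annually.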